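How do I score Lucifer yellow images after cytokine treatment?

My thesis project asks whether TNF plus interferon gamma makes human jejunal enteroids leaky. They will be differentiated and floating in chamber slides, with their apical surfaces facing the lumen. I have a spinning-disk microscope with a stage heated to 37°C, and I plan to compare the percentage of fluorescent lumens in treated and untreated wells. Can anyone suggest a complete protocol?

Start by loading untreated enteroids, washing them, and seeing whether the dye stays until you open the junctions with EDTA. Differentiated, basal-out human jejunal enteroids in suspension build up luminal Lucifer yellow with their barrier intact, so your percentage would count sound ones as leaky. The evidence is narrow and labs don't all get the same result, which is why your own cultures have to settle the readout.

1. Fix a few and verify their orientation with ZO-1 or actin staining. Leave the small, round, thin-walled, stem-like ones out of the analysis, as they reportedly have no proper barrier.
2. Incubate the live sample in 100 µM Lucifer yellow in DMEM F12 at 37°C for 30 minutes, with gentle shaking.
3. Give it three washes in medium that has calcium but no dye. Anything left in the bath may go on entering and mask an escape.
4. Write down what share of lumens are bright. Follow these on the heated stage, measuring each against the background beside it. You can image at 30, 60 and 90 minutes, counted from when the dye went in.
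5. Put a matching loaded sample in 2 mM EDTA for 30 minutes and compare the two.

A working barrier gives lumens that remain bright when left alone and dim sharply with EDTA. If they fade by themselves, suspect a leak or photobleaching.

This tells you nothing about dark enteroids, which may have failed to load or lost their dye in the washes. If you have lots, leave a separate sample in dye and photograph it before and after EDTA. Should they fill only afterward, score exclusion.

If your controls load and hold until EDTA, run the cytokine wells the same way and compare retention. Mild injury could go undetected, so report unchanged retention as no gross disruption among the enteroids that were bright.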